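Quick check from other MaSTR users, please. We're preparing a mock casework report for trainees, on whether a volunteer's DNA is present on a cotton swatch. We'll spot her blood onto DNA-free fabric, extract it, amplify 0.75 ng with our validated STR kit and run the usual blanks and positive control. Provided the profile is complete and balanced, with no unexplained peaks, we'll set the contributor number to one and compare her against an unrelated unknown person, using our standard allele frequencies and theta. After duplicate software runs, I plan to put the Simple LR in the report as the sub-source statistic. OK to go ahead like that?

The blood lands on DNA-free cotton, dries, and goes into extraction carrying one person's genome. Could anyone else's join it? Scissors, gloves and reagents all offer opportunities, but the blanks cover reagent contamination, and a meaningful contribution to the swatch itself should produce extra peaks or imbalance. You have already made their absence a condition of setting the contributor number to one.

Next, 0.75 ng enters the amplification, which is a little over a hundred cells' worth of DNA. That is ordinarily enough for both alleles at each locus to be well represented. Haem carried through extraction could inhibit the reaction, and a long damp wait could degrade the template, but neither would have done material harm if the profile comes out complete and balanced.

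Once the peaks reach MaSTR, essentially one genotype explains each locus. The comparison is then between the volunteer being the donor and an unrelated person happening to share that genotype. The LR should therefore be close to the reciprocal of the match probability under your frequencies and theta. There is little for the sampling algorithm to disagree with itself about, and the duplicate runs will show any variation.

Does the Simple LR answer the question at the right level? In a mixture, a number attached to one particular component can differ from one addressing whether the person contributed at all, because the possible assignments of people to components must be accounted for. Here there is one component and one possible assignment. The sub-sub-source and sub-source values coincide, leaving no such correction to make.

Finally, the number reaches the trainee reading the report. You know that the material is blood and how it got there, but the statistic addresses only whose DNA it is, which is exactly what your sub-source label claims. Relatives would give a different figure, but your alternative explicitly specifies an unrelated person.

Yes, go ahead as planned and report the Simple LR as the sub-source statistic.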